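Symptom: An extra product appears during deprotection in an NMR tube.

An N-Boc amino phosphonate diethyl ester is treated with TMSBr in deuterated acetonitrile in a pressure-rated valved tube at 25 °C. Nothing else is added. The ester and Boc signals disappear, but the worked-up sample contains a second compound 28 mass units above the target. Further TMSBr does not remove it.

Suspect N-ethylation by ethyl bromide released from the esters. Even a base-free mixture can leave some amine unprotonated, and the reaction cannot be undone by workup. Restart in a stirred vial with both 3-mercaptopropyl silica and triethylamine, at three to four equivalents each, to intercept the bromide. Base alone may aggravate it. Add eight equivalents of TMSBr at 0 °C, then stir at room temperature. Filter, concentrate, hydrolyze and desalt. This remedy has limited precedent, so confirm that the desalted product lacks the N-ethyl methylene near 3.2 ppm.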